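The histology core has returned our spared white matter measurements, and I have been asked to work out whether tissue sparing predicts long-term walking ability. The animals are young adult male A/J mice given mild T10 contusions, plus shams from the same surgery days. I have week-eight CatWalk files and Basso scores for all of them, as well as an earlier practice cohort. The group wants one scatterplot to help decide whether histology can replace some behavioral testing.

A quick plot of sparing against regularity index could wrongly tell us that tissue has no bearing on function. A/J mice score roughly 50% with an intact cord, and their print positions are already abnormal. If mild injury hardly shifts those measures, I would mostly be plotting background variation. I need a vertical axis that responds to the lesion.

First, I will choose girdle support now, before looking at correlations. It is 100 × time with only the front pair or only the hind pair of paws down / total time analyzed. Four-paw support, calculated with the same denominator, will be my second outcome. A mouse with disorderly steps can still change how it carries its weight.

Second, I will verify plantar stepping and average at least three unbroken crossings for each animal.

Third, I will try these outcomes on the practice cohort, provided it includes A/J shams and injured mice at eight weeks. The evidence behind my choice is slim, so I will demote any measure on which those groups look alike. Using its SD and group difference, 16 × (SD/difference)² gives the approximate number per group for 80% power at a two-sided 0.05 level. That only covers detecting the injury, and a correlation may need more animals.

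Fourth, I will compare the main injured group with its own shams, making no assumption about direction. I will repeat this with speed in the model, since dawdling alone puts more paws on the glass.

Fifth, I will consult the Basso scores. If they show a lasting deficit that my gait measure misses, I should suspect the measure before dismissing the histology.

Only then will I plot girdle support against sparing among injured mice, shade the sham range, and estimate a speed-adjusted slope with its confidence interval. I am looking for values that approach those of our shams as sparing increases. Any recommendation will need rechecking for females or earlier time points.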